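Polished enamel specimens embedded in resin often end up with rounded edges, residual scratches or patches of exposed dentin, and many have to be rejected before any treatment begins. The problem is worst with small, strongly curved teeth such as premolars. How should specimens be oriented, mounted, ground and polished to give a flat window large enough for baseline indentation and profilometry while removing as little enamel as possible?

Grind only a small window, since on a 4 mm radius a 2 mm flat costs about 0.13 mm of enamel, but a 4 mm flat costs over 0.5 mm.

1. Cut slabs from the flattest mid-buccal or proximal surface, avoiding thin cervical enamel.
2. Fix them face down on double-sided tape and embed in low-shrinkage epoxy, which supports edges better than acrylic.
3. Grind the back parallel to the face.
4. Open the window with wet P1200 paper, checking every few seconds, and stop near 2 × 2 mm.
5. Continue with P2500, P4000, then 1 µm diamond, using light pressure and hard, napless cloth to prevent rounding. Sonicate between steps to remove stray grit.

Check for dentin after briefly air-drying, and prepare 25% extra. If profilometry needs more room, use molars or bovine incisors.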